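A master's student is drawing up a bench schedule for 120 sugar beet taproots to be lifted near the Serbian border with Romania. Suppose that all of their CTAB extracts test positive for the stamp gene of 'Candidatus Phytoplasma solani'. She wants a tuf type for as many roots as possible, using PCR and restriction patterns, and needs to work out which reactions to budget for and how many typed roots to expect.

Budget above all for rerunning each faint or absent tuf product with fusAF1/tufBR1, followed by fusAF2/tufBR1. The need follows from the way typed samples accumulate.

A restriction pattern requires an amplicon, and infection does not guarantee one. The initial assay, Tuf1f/Tuf1r nested with fTufAy/rTufAy, falls short in a fraction f of infected sugar beets, where f is just under one half. Stopping there gives a coverage of 1 − f. The semi-nested rerun recovers a fraction r of those failures, about 0.9, so:

Coverage = (1 − f) + fr.

Taking f as 0.45, she should anticipate 66 clear products and 54 reruns. Those reruns add about 49, making roughly 115 of 120. The term r includes whatever a second attempt contributes, so it cannot all be credited to the primers.

Each amplicon then needs two individual digests, HpaII and TaiI, resolved on 8% polyacrylamide alongside tuf-a, tuf-b and tuf-d references to identify its type. She should order both primer systems and allow for about 55 reruns and 230 sample digests.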